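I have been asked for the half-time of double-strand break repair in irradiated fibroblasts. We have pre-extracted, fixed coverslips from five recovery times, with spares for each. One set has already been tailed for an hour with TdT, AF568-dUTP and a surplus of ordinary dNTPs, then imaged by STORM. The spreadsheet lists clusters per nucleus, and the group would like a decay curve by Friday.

Before fitting anything, I need to know whether a vanished cluster means a repaired break. This mix could leave surviving breaks invisible, probably because ordinary nucleotides outrun the bulky analogue and build tails without any fluorophore. A constant fractional loss would preserve the half-time, but I cannot assume constancy, and sparse late signals could sink into background. Nor is there a known correction factor.

So I will use the spares. Each gets about 100 µL of TdT reaction containing 50 µM AF568-dUTP and 10 µM dNTPs, which I will take as the total. They will spend 12 hours at 37 °C in a dark, well-humidified box. What I need is dye on as many ends as possible, however modest each spot looks.

Since that recipe has only qualitative support, I will first vary time and dNTPs on replicates from one recovery point. I want background-subtracted counts that stop rising while enzyme-free samples remain nearly blank. Then I can label the series together and report a half-time for detected breaks.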